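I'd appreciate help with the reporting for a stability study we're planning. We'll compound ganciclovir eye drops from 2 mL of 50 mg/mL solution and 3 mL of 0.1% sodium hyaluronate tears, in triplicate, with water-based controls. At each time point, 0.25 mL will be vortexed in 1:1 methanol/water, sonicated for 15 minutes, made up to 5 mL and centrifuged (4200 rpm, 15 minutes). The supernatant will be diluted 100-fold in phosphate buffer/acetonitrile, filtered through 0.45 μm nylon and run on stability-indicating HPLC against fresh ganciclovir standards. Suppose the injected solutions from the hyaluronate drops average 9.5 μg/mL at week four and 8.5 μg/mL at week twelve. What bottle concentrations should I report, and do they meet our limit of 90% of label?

I'll begin with the label: 100 mg in 5 mL is 20 mg/mL. Extraction dilutes the sample 20-fold and the next step 100-fold, so the overall factor is 2,000, and a full-strength bottle should give 10 μg/mL at injection.

If my report proved wrong despite good standards and water controls, what would they have missed? They contain no hyaluronate, so I'd first suspect drug being carried down with the polymer. But each aliquot holds 5 mg of ganciclovir and only 0.15 mg of hyaluronate. To turn a true 90% into 85%, the polymer would have to retain 0.25 mg, more than its own mass. Ganciclovir is small and neutral or anionic here, with little attraction to a polyanion, and dilution and sonication remove any viscosity barrier. I don't find that loss credible.

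Could the drug be lost elsewhere in the preparation? The extract is about 1 mg/mL, below even its neutral water solubility, so precipitation during centrifugation is unlikely. Nylon should retain little of such a polar compound, and any substantial filter loss would also appear in the water controls and at day zero. A fixed recovery loss wouldn't explain a decline between weeks four and twelve either.

I would therefore report 19.0 mg/mL at week four, which is 95% of label and meets the limit, and 17.0 mg/mL at week twelve, which is 85% and falls below the 18.0 mg/mL minimum. On drug content, these results support four weeks under the tested conditions, with the limit crossed somewhere between weeks four and twelve.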